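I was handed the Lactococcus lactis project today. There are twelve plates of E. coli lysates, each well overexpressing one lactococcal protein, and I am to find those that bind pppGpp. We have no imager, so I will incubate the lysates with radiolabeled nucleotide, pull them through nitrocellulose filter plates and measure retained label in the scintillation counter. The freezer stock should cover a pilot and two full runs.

I must give one full run to 100 µM unlabeled GTP and the other to no competitor. I was tempted to run duplicates and compete only the positives, but then a selective protein just under threshold would never meet GTP.

My filters will retain host GTP-binding proteins carrying pppGpp, and overexpressed GTPases could stretch each plate's distribution. GTP should quiet both while sparing selective sites. It will also silence real targets that bind both nucleotides, which is why I need the plain run.

I'll pilot empty vector, a GTPase and a known selective binder, titrating GTP if the first two don't drop or the third loses its separation. Then I'll calculate Z = (fraction retained − plate mean)/plate standard deviation for each run, without controls, and pursue anything above 2.5 in either. I'll read the raw fractions too, since tighter plates inflate Z.

Support for this is slim and comes from spot assays, so I can't promise extra targets. Binding curves with purified proteins and competitors will tell me whether any newcomers are real.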